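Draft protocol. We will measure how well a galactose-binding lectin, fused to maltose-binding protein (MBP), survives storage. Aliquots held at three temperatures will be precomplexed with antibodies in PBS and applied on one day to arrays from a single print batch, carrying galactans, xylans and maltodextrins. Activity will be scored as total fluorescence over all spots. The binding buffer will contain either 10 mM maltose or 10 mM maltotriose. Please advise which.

Comments. Variation between runs often spoils storage comparisons, but one assay day and one print batch should keep it small. More important is that your score pools every signal, while trusting a dissolved sugar to silence an unwanted binding site. Where immobilised ligands have the higher affinity, apparently overwhelming competition can leave some binding intact. The surface probably gains further by engaging several linked proteins together.

Any MBP left on your maltodextrins would be counted as lectin activity. If the tag outlasts the lectin in storage, a damaged aliquot would look better than it is. Maltose permits this error, since at 10 mM it can leave the tag on maltotriose and longer chains. Choose maltotriose, which binds about sixfold more tightly and removes those signals.

1. Preincubate each aliquot for 15 minutes in PBS, pH 7.4, with 0.1% BSA and 10 mM maltotriose, and apply it in that buffer.
2. Wash twice with 0.01% Tween-20 and once without, always including 1 mM maltotriose. This amount is less well supported than the binding dose.
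3. Process equimolar MBP alone with and without competitor. Its maltodextrin spots should be visible only without.
4. If they persist, add more maltotriose to the washes or reduce the protein for all samples. Sum the fluorescence only once the blocked control is blank.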